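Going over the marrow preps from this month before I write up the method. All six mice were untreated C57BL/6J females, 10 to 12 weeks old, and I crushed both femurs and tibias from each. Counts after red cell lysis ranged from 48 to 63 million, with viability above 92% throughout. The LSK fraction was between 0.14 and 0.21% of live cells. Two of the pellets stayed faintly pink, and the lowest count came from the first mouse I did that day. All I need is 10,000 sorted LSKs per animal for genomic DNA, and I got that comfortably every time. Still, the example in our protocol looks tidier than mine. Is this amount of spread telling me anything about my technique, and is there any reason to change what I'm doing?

No, that spread is normal, and I wouldn't change anything. A total of 48 to 63 million cells from crushed femurs and tibias, viability above 92% and an LSK fraction of 0.14 to 0.21% are all what you would hope for from young C57BL/6J females. Your counts sit within about 14% of the middle of the range, which differences between mice, bone recovery and counting error easily explain. The LSK frequency also moves with small changes in gate placement, and protocol examples tend to be chosen because they look tidy.

The faintly pink pellets just mean a few red cells survived lysis. They won't matter for sorted LSKs, and a second lysis would only cost you cells. Nor would I read anything into the first mouse giving the lowest count, since one of the six had to, and 48 million is a good yield.

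You also have plenty of margin. Even your lowest count combined with your lowest frequency gives about 67,000 LSKs before staining and sorting losses, more than six times what you need. Ten thousand cells contain roughly 60 ng of genomic DNA, with somewhat less recovered after extraction, so if you ever want a backup, a second tube from the same sort is the easy way to get one.

For the write-up, give the strain, sex, age, bones used, lysis conditions, antibody clones and gating strategy, and report the ranges as you observed them. You could write: "Marrow was isolated by crushing both femurs and tibias from untreated female C57BL/6J mice aged 10 to 12 weeks (n = 6). After red cell lysis, yields were 48 to 63 million cells per mouse, with viability above 92%. LSK cells made up 0.14 to 0.21% of live cells, and 10,000 were sorted per animal for genomic DNA extraction." Those ranges will give the next person a more useful benchmark than a single ideal example.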